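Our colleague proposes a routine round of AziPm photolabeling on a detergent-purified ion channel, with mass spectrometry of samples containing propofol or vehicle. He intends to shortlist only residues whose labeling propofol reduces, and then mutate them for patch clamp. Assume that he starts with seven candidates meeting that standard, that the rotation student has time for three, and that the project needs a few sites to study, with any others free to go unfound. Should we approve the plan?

Yes, the plan fits its purpose. A strict protection filter is a concern when overlooking a site would matter. In detergent-solubilized HCN1, excess propofol does not clearly reduce AziPm labeling on S6, even though structural and mutational evidence supports a probable site next to that adduct. Someone seeking a full map should therefore hold on to unprotected labels.

Our colleague has more protected candidates than the student can test, and he can afford to miss a site. Keeping extra leads would not change what gets done at the bench. He should proceed as follows.

1. Confirm that each candidate adduct appears in replicate samples. Describe stretches with poor peptide coverage as untested.
2. Label at 3, 10, 30 and 100 μM AziPm, and plot the labeled fraction of each peptide. Judge the trend with concentration rather than comparing absolute efficiencies between peptides. A peptide that ionizes badly may not yield a usable plot.
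3. Run the competition at 10 μM AziPm with 1 mM propofol, alongside tubes with the same amount of vehicle. Retain the sites where the decrease exceeds the scatter among replicates.
4. Among those, favor the ones that label at low probe concentration and reach a plateau. These have the strongest support from the labeling data.
5. Check what is known about the domains involved. If the channel still responds to propofol after a domain is deleted, move candidates in that domain down the order.
6. Make mutations at the top three sites, and compare their propofol responses with that of the wild-type channel.

His report should describe these as the sites selected for testing, without suggesting that they are the only places where propofol binds. He has no need to spend the rotation on further work with unprotected adducts. We approve the filter as proposed, and he should order primers once the seven are ranked.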